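In MALDI-TOF of young wheat grain sections, weak peaks assigned by mass to feruloylated arabinoxylan oligomers (sodium adducts at m/z 745 and 877) are visible after digestion with xylanase plus acetylxylan esterase, but cannot be distinguished after xylanase alone. The usual xylanase-only digest gives intense acetylated oligomers, in ladders of 42 Da steps. The M+2 isotopes of those at 743 and 875 also fall at 745 and 877, so you risk either missing ferulate or counting isotopes as ferulate.

The esterase removes the acetylated peaks. It may simply uncover feruloylated ions lying beneath their isotopes, but this is unproven. It could also produce those ions, by deacetylating feruloylated oligomers of other masses or by letting xylanase release more. Do not drop the esterase just because your instrument resolves the overlap; compare digests with and without it first.

By default, digest young sections with GH11 endoxylanase at 4.6 U/mL plus Orpinomyces CE6 acetylxylan esterase, whose dose you will need to set yourself. A workable recipe is to spray desalted enzyme onto 60 µm sections at 0.3 µL/mm² and incubate for 3 h at 40 °C in saturated humidity.

The combined digest erases acetylation information, and whether it spares all the ferulate is unproven. The feruloylated peaks stay weak, under about 1% of the nonferuloylated signal in section-averaged spectra. That may be too little for imaging, so confirm the signal per pixel before mapping, and be ready to average over regions.

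To check your own material, digest adjacent sections with and without esterase, raising its dose until the 42 Da ladders vanish, and compare the average spectra. If 745 and 877 stay above noise once the ladders are gone, keep the combined digest at that dose. If they vanish with the ladders, do not report them as ferulate, and try the esterase on mature grain to see whether it strips ferulate.

The combined digest works in at least one wheat cultivar at about 245 degree-days of grain development. Mature grain of the same cultivar shows no acetyl ladders, and its feruloylated oligomers can be mapped without esterase. For other stages, cultivars, cereals or enzyme families, run the check before relying on either digest. Wherever the ladders appear, add the esterase to look for ferulate, and keep a xylanase-only section to read acetylation.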